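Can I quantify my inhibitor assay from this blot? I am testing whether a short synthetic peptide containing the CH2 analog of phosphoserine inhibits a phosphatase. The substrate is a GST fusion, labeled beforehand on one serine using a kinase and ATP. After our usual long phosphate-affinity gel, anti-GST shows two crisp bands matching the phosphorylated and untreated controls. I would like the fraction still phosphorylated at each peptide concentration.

Yes, keep your conditions. A shortened Phos-tag run is useful when the detected protein itself contains the phosphonate, because that species can run unusually high and smear over time. Your analog is confined to a separate peptide that anti-GST does not detect. Your bands represent normal phosphoserine and serine, and stopping early could merge them. Subtract background from an unsaturated exposure, calculate upper / (upper + lower) per lane, and plot it against peptide concentration, with no-peptide and no-phosphatase reactions defining the range.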